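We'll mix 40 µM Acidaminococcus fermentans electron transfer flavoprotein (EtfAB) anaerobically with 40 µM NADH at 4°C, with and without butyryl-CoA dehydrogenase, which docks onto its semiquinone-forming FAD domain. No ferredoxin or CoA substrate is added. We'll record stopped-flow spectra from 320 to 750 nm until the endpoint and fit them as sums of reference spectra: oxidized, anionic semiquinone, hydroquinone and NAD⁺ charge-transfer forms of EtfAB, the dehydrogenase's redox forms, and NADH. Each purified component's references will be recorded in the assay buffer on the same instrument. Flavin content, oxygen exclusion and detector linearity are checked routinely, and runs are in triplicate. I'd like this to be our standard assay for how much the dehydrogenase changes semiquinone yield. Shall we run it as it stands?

The result is a difference between two fitted semiquinone amounts, so the fit has to count semiquinone equally well with and without the dehydrogenase. Oxygen, flavin loading and detector response are already covered. Electrons can pass to the dehydrogenase even without its CoA substrate, but its redox forms are in the fit, and any resulting change in yield is part of what you want to measure. NADH and the charge-transfer species are included too.

That leaves the references themselves. They come from separate components, whereas half your experiment contains a complex, and the partner docks onto the very domain that carries the radical. Docking can change the flavin's hydrogen bonding, solvent exposure and pKa. A small band shift might cause only a modest error, but protonation would turn the anionic semiquinone into the neutral form, which your reference set doesn't include for EtfAB. Matching the buffer doesn't prevent that, since the protein environment controls the pKa.

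Would the fit give it away? The anionic radical absorbs strongly near 370 nm, while the neutral one is weaker there and has a broad band around 550 to 650 nm. That band overlaps the NAD⁺ charge-transfer absorbance. With so many adjustable components, the fit could assign neutral radical to charge transfer and other flavin states and still leave respectable residuals. You would then report that the dehydrogenase lowers semiquinone yield when it had partly or wholly changed the radical's form. Triplicates would repeat the error. I can't say from these facts that protonation happens, but it would affect only the arm with dehydrogenase and could even reverse your conclusion.

So I wouldn't adopt it as it stands. First titrate the assembled EtfAB–dehydrogenase complex anaerobically with dithionite, without NAD⁺, to obtain its radical spectrum free of that charge-transfer band, and add any neutral or shifted form to the fit. Then check the fitted endpoint radical totals once, with and without dehydrogenase, against EPR spin counts, which detect both protonation states. If they agree, make it your standard assay.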